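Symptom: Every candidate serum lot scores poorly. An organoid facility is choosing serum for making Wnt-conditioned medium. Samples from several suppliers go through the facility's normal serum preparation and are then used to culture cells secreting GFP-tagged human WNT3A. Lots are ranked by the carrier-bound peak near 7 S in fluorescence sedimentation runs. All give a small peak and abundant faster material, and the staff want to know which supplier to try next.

**Likely cause:** Check whether normal preparation includes heating at 56 °C. This impairs serum's ability to form the Wnt3a–afamin complex and leaves predominantly large assemblies. A new supplier's serum would suffer the same treatment.

**Test:** Obtain an unheated bottle and divide it three ways before culture. Leave one portion alone, heat the second as usual, and heat the third before adding purified afamin. Spin the resulting media without concentrating them or adding detergent. Correct to s20,w, subtract nonexpressing-cell background and compare the fraction of total area near 7 S. Heating is implicated if that fraction falls in the second portion and recovers in the third.

**Remedy:** If carrier-bound Wnt is required, rank and use the lots unheated, or supplement with afamin. Do not fail a lot merely for fast material. It makes up about half the signal with healthy carrier and appears both active and dissociable by Wnt-binding proteins. Compare reporter activity per background-subtracted GFP fluorescence before purchasing.

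**Limit:** These expectations come mainly from mouse Wnt3a, so let your own comparison decide for the human protein.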